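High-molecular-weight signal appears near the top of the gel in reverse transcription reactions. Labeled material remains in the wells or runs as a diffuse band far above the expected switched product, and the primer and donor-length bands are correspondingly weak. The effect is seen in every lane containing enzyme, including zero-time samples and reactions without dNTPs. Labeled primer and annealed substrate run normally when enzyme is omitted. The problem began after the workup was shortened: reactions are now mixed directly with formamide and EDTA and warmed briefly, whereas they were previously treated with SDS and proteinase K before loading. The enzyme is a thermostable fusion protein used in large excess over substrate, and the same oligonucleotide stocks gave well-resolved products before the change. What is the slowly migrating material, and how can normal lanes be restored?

The slow material is almost certainly enzyme still bound to your labeled substrate. It appears without dNTPs, so it isn't a synthesis product, and a thermostable protein in large excess can survive brief warming in formamide or aggregate with the nucleic acid.

- Restore the old workup. Stop with EDTA in excess over magnesium and 0.5% SDS, digest with 0.2 to 0.5 mg/mL proteinase K for 20 minutes at 50 °C, then add formamide and heat at 95 °C for 3 minutes.
- Confirm by splitting a zero-time sample between the two workups. Digestion should restore the primer band.
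- If signal still sticks, extract with phenol/chloroform and ethanol precipitate.

For a shortcut, test SDS plus full heating alongside. Repeat any measurements from affected gels, because products may be trapped unequally.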